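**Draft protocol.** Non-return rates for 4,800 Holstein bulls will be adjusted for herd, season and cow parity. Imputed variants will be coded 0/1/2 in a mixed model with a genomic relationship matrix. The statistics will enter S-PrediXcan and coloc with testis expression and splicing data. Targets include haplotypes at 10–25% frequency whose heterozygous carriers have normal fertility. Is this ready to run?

**Comments.** Herd management could masquerade as bull fertility, but the adjustment covers that.

The draft does, however, apply a linear test to a threshold effect, so unaffected intermediates drag the slope towards zero. Here they are the heterozygotes, and recessive targets would lose roughly 60–80% of their chi-square signal. Their genes might never reach follow-up.

Both downstream tools can take recessive statistics as an approximation, although the prediction weights count alleles. Amend the plan first:

1. Add 1/0/0 and 0/0/1 scans, requiring minor allele and tested homozygote frequencies above 0.5%.
2. Retain the more significant of the two per variant, reversing the sign when reference homozygotes were tested.
3. Send these statistics, unthresholded, to S-PrediXcan and coloc where they give stronger peaks. Keep additive statistics where those fit better.
4. Check for inflation outside peaks, since selecting a coding flatters P values.
5. Require Bonferroni significance and PP.H4 above 0.8, using ±5 Mb windows.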